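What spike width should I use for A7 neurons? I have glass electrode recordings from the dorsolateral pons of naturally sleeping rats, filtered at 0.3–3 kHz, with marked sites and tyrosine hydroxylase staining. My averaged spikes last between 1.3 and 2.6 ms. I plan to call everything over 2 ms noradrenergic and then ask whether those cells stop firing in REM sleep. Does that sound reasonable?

Best answer: Any width cutoff is likely to mix your groups. An ordinary spike can be slow throughout and exceed 2 ms. A noradrenergic-type spike has an unremarkable first phase followed by a delayed trough, so you need to measure its proportions. Demanding a notch won't help, because many such cells have none.

Turn each average so its main peak points up. Using one onset rule, time the baseline crossing after the peak (D2) and the subsequent trough (D3), then divide D3 by D2. Ordinary spikes stay near 1.5 however slow they are, while candidates exceed roughly 1.7.

That boundary has not been independently validated. Plot your ratios with the sleep data hidden and put the cutoff in the gap, leaving the sample unsplit if there is none. Call a candidate putative noradrenergic only if its mark lies among tyrosine hydroxylase-positive neurons, since other cells can share the shape.

Keep REM silence out of your criteria, as it is your outcome, and rerun the comparison with borderline cells switched between groups.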